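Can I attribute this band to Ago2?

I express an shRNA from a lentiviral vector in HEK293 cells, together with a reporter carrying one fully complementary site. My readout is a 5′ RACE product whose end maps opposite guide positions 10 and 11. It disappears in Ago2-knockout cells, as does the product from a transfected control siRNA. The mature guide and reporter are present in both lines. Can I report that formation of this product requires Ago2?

Products ending at that position arise when Ago2 slices a paired target, so yes, report it. Trouble comes with seed-mediated effects, which other Argonautes can support. There, a knockout may disable transfected siRNAs yet spare expressed shRNAs, so arguing against RNAi requires an expressed control that also fails. Labs have mixed results on that, so compare both routes if you ever study a seed phenotype. Your assay detects the cut itself, and the usual interpretation stands. You need no additional seed-acting hairpins for this claim.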